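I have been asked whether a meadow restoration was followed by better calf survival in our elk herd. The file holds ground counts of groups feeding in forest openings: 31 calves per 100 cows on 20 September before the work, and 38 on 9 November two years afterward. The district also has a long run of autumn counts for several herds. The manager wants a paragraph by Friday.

I cannot call the November figure conservative. Observed ratios can climb while calves die, perhaps because mothers join visible groups late. That explanation is untested and comes from caribou, so I need an elk slope. I will regress the district's ratios on day and year, with a random herd intercept, separating growth from decline. With daily slope b, my comparison becomes 31 against 38 − 50b. I will try both confidence limits of b, significant or not, and include sampling error. If the gain could vanish, I will write that improvement is not established.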